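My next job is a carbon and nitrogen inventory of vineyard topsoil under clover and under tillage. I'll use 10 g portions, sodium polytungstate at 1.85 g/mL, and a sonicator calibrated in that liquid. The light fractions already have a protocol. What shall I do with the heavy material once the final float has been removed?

People usually fret about sonication energy, but the calibration was done in the right liquid.

My real decision is what to keep. If some of the target moves into a part that gets discarded, the inventory shrinks unnoticed. I think of adrenal tumour organoids that grow outside their gel dome and are missed when only the dome is harvested.

If I rinsed out the salt, organic matter would leave my pellet for the supernatant. I'd underestimate mineral storage, perhaps more in the richer soil.

Washing three times after a sodium-based separation sacrifices about a tenth of total soil carbon, so the pellets will stay unwashed. I'll confirm that the reagent has neither carbon nor nitrogen, siphon off all the liquid I can, and dry at about 50 °C, transfer water included. Then I'll weigh and grind soil and salt together, and use their combined mass to convert concentrations into pools.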